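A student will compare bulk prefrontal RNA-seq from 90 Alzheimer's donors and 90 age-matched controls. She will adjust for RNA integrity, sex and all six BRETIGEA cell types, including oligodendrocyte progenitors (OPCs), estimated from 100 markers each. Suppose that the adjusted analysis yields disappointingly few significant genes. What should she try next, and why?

Model answer: Several covariates are composites, accepted because a database lists them. A composite is informative when its components reflect the same underlying quantity. Since it can be calculated equally well when they do not, its validity has to be established separately before the model is interpreted.

In aged cortex, five of these composites have reasonable support, with median marker correlations of about 0.4–0.8. The OPC markers reach only about 0.1, and their estimate depends on which are used. The cause is unknown. She may thus be adjusting for an arbitrary variable while calling it progenitor abundance. Whether this costs her any genes cannot be predicted, and a short list may simply mean that composition explains much of the disease difference.

She should next test the covariates, without regard to which model gives more hits. For each type, she should find the median Pearson correlation over all pairs of its 100 markers. She should then make 100 random draws of 50 from the top 500 markers (25 from 250 for OPCs) and correlate the resulting estimates. Comparing a score with its own markers would be circular, and nested lists would flatter its stability. A type with correlations near 0.1 and inconsistent estimates should go. She should expect to remove OPCs and refit with neurons, astrocytes, microglia, oligodendrocytes and endothelial cells, alongside diagnosis, batch, RNA integrity, age and sex.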